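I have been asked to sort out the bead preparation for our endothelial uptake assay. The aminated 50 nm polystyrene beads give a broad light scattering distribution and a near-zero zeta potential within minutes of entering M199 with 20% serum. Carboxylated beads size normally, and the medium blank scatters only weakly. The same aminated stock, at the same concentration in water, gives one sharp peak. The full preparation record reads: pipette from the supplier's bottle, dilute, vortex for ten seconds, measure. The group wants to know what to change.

Most people would start by varying the medium, since the beads are fine in water and poor after dilution into M199. Is there any reason to hold off?

There would be if these samples had been sonicated. That treatment can aggregate aminated polystyrene in the presence of serum, and the medium then gets blamed for something that vortexing would have avoided. But our record goes from bottle to vortexer to cuvette. These beads clustered without any sonication, so there is no such step to remove, and the medium is the right place to look.

The sharp peak in water argues against a bad stock, and the weak blank makes serum particles an unlikely source of the signal. I will prepare fresh dilutions across the serum levels our cells tolerate, try another serum lot, and include a lower bead concentration. I will keep the mixing unchanged and read each against its own blank. Whichever condition reproducibly gives one main peak near the bead size will get a second reading after the full exposure time.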